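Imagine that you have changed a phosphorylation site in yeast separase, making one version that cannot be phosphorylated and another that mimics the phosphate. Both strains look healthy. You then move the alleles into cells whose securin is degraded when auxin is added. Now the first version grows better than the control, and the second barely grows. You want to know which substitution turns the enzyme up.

Many of you will vote for the one that grows. Before you do, ask why the control is sick.

Securin has two jobs. It holds separase in check, and it helps separase reach the nucleus and become active. Delete the gene and you lose both, with the net result that anaphase is late. Either of our substitutions could make that deletion sicker, so it cannot separate them.

A degron, though, may leave ten or twenty percent of the protein, and anaphase can now come early. We think the remainder is enough for the helping job but inadequate for the restraining job, although this has not been proved.

Here is how you proceed. First, follow securin through a synchronized cycle, so you know what remains. Second, spot dilutions of all three strains at twenty-five degrees, with and without five hundred micromolar auxin, adjusting until the control struggles but survives.

Third, and please underline this, give the control more normal separase on a centromeric plasmid, and compare it with empty vector. Does it get worse? Then activity is already excessive, our good grower has the weaker enzyme, and our dying strain has the stronger one. Does it improve? Then you cannot use that reading. Does it stay the same? Then you still have no direction.

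Fourth, add each allele alongside the normal gene, using plasmids and heterozygous diploids with the degron on both securin copies. Harm should increase from weak to normal to hyperactive. Both mutants may be semi-dominant, since the cell feels total activity.

Finally, add auxin thirty minutes before releasing cells from G1 and film the spindle poles each minute. Call elongation premature if length passes two microns within ten minutes of pole separation and two and a half within fifteen. The stronger allele should do this more often.

Experience here is limited to mild phosphosite alleles in one background, so repeat that third step whenever your conditions change.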